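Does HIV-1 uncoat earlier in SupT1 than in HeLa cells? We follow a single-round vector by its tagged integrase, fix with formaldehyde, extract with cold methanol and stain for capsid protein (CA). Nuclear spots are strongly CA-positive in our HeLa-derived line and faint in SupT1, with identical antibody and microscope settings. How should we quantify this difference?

Best answer: Identical staining does not give identical antibody access. Nuclear capsids are masked by the host factor CPSF6. Methanol or the competitor PF74 overcomes this in HeLa-derived cells, whereas SupT1 and primary CD4+ T cells require both, for unknown reasons. Your difference could therefore be entirely technical.

Incubate live SupT1 cells with 15 µM PF74 for the last 2 hours at 37°C, keeping it present while they attach to coated coverslips. Follow with 15 minutes of 4% formaldehyde, a wash, and 10 minutes of ice-cold methanol. Then wash, block and add antibody. Validate this against untreated and singly treated samples, as you would for macrophages or any other cell type.

Pick spots in the integrase channel and normalize their CA signal to virions on glass in a matching DMSO control. Values above 1 can reflect clustered capsids.

Also count nuclear spots with and without drug, because reports conflict on whether PF74 eliminates some. Shorten the pulse as far as staining allows. Since it can open capsids, uncover DNA and dislodge complexes from nuclear speckles, use drug-free samples for integrity, DNA exposure and position.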